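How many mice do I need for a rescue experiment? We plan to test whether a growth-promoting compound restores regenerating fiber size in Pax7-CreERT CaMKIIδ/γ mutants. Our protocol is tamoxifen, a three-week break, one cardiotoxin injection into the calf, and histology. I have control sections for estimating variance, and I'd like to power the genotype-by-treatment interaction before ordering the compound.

First make sure there will be a deficit to rescue. Your mutants may enter repair with plenty of CaMKII, because it can outlast its gene by at least three months in quiescent satellite cells. Neither more mice nor a longer break reliably fixes that.

Add a preparatory injury so that proliferation dilutes the kinase. In every arm, follow six daily doses of tamoxifen with weekly ones, stopping at week 8, when you inject cardiotoxin. Let the calf regenerate until week 16. Then use dedicated animals to verify by western that myoblasts from the injured muscle have lost CaMKII relative to controls. Once they have, reinjure the same site, start compound or vehicle, and measure cross-sectional area after 14 days.

Even then, plan for fibers only about a tenth smaller. Six to eight mice per group is a starting point for the genotype difference, and an interaction will need considerably more. Estimate that number from a two-injury pilot, using variation between mice.

The pilot matters because evidence for this design is limited, and the dosing needs checking if you start later than four weeks of age.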